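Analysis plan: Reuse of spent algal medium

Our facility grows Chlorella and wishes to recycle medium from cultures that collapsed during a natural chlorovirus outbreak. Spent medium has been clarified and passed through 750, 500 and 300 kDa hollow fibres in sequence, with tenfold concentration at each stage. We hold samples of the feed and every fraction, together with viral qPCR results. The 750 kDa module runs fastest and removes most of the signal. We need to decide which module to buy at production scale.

The primary outcome will be infectivity of the permeate. Neither virion size nor percentage removal will determine the purchase, because cutoffs are nominal and a small remnant of a heavy viral load may collapse a culture as completely as the feed.

All fractions will be adjusted to starting-volume equivalents with virus-free medium. We will report log reduction as log10(feed concentration/permeate concentration), and residual dose as permeate concentration multiplied by the volume reused per culture. SYBR Gold counts on 0.02 µm filters will help distinguish particles from free DNA, but will be secondary because bacteriophages also stain.

Replicate susceptible cultures will receive each fraction, feed or fresh medium at the intended reuse ratio, with nutrients matched, and will be followed for lysis. Any qPCR-positive permeate will be presumed infectious meanwhile.

We will select the largest cutoff whose permeate causes no lysis, refiltering or testing tighter membranes if all fail. Since downstream modules received depleted feed, the choice will be retested directly on clarified medium. We have no established cutoff for this virus, and will report a pass as no infectivity detected.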